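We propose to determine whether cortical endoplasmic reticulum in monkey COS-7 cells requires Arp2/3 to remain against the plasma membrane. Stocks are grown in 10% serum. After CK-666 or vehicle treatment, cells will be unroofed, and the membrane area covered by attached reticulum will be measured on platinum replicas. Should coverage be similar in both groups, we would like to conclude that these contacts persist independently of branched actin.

**Conditions.** That conclusion requires losing most branched actin, which dosing in growth medium does not ensure. Dense networks can outlast CK-666 in mammalian cultures containing 2–10% serum and could go on supporting the contacts. Both arms will therefore be held in DMEM with 0.1% fetal bovine serum for approximately 18 hours after attachment. A 4-hour incubation in L-15 with 0.1% serum will follow, with either 200 µM CK-666 or matched DMSO.

**First analysis.** This schedule is known to deplete branched actin substantially at clathrin lattices in U2OS, HeLa and PtK2 cells, whereas our cell line and structure both differ. We will accordingly begin by calculating, for each arm, the proportion of reticulum contacts that adjoin branched actin. Contacts with only unbranched filaments will count as lacking it.

**Second analysis.** Coverage will be measured on coded images and compared between the equally starved arms across independent cultures.

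**Decision rule.** Similar coverage with frequent surviving networks will leave the question open. We will argue for independence only when coverage is preserved and the treated contacts are largely free of branches.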